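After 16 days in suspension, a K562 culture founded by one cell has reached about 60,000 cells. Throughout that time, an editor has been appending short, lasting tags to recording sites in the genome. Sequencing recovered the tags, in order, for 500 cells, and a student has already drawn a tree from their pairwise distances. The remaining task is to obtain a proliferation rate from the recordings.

A hasty analysis that keeps the student's topology and re-dates it with an editing model could return twice the true rate or more. Since population size is exp(rT), doubling r squares it, turning 60,000 cells into 3.6 billion.

The likely cause, still unconfirmed, follows from inheritance. Tags are only appended, so a common ancestor possesses no more than the opening tags on which all its descendants agree. Wrong groupings shorten that agreement. Few tags imply little elapsed time, so splits pile up near day zero and are read as rapid growth.

It follows that groupings should be free to change. Infer them together with the times in SciPhy, fixing the origin at T = 16. If that costs too much, replace each branch length L of an order-aware UPGMA tree with 16L/(root height), then fit a birth-death-sampling model. This shortcut needs steady, unsaturated editing and leaves out tree uncertainty.

Recovery of cells may be uneven, so estimate the sampling fraction and use 500/60,000 only in a comparison run. Report r = birth − death with its interval. As validation is limited, confirm that exp(16r) is near the count and ln(2)/r is credible for K562.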